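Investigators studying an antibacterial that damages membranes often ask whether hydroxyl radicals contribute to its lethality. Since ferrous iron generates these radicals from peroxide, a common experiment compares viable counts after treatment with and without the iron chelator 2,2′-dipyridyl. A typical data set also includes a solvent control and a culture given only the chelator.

Failure to rescue is informative only if radicals were actually suppressed. A dipyridyl dose that cells otherwise tolerate can intensify the radical signal, DNA breakage and killing caused by a membrane-active agent. How often this happens is unknown, and other agents show protection, so test each one. Measure viable counts and hydroxyphenyl fluorescein fluorescence for solvent and agent at 0, 250 and 500 µM dipyridyl. If the signal persists or rises during co-treatment, the question stays open. Whatever the outcome, compare killing with and without oxygen, omitting the chelator. Undiminished anaerobic killing means that reactive oxygen is dispensable.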